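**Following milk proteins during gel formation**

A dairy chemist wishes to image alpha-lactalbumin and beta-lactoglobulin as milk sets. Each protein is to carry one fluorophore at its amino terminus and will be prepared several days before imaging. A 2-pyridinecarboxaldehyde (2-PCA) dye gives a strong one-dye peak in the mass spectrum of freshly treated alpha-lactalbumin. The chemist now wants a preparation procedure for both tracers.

Selectivity and durability belong to a protein and a reagent together. A compound that labels one protein almost completely may label only half of another, and close analogues can differ greatly in lifetime. The procedure should therefore begin with a small screen of both proteins against several 2-PCAs and another class, such as a triazolecarbaldehyde.

Each reaction is examined by intact mass spectrometry before and after a day of cold dialysis. Single-label yield is the one-dye intensity divided by the summed intensities of all forms, unlabeled protein included.

This ratio counts dyes without locating them. A 2-PCA can form lasting adducts at sites that are neither terminal nor lysine, although the evidence is too limited to say how often. Persistent multiple labeling thus casts doubt on the one-dye species too, and calls for peptide mapping by tandem mass spectrometry or a different reagent.

Promising conjugates are then aged under dialysis at storage and imaging temperatures. Since milk is rich in protein, they are also challenged with 1,000 equivalents of a dipeptide. For each tracer, the best reagent leaves the most correctly sited single dye on imaging day.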